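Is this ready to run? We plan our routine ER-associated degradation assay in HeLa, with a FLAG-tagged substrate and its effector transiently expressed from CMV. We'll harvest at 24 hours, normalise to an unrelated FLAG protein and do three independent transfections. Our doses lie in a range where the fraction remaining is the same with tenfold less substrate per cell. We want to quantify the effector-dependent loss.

**Best answer:** Whenever strong expression is used to measure regulation, ask whether the protein outnumbers the things that regulate it. A CMV-driven substrate can look stable despite plenty of bound effector, probably because the cell's ubiquitination and extraction factors can't keep up. That is why people often switch the substrate to a weaker promoter.

If that were masking degradation here, easing the load would let each cell destroy a larger share, and the fraction remaining would fall. You say it is unchanged with a tenth as much substrate per cell, so your design already passes the relevant test. Some systems handle CMV-driven substrates well, and yours is evidently among them. Keep your plasmids and doses, and run the three transfections.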